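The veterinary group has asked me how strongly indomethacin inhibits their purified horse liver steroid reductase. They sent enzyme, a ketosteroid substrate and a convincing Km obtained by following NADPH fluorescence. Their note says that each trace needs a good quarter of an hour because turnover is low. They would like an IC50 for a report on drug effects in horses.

My main decision is the readout. Their Km shows that fluorescence works without inhibitor, but I'll be using subsaturating substrate and a drug that both slows the enzyme and dims NADPH. Wells without enzyme could then lose signal faster than complete reactions. Subtraction could give anything from negative activity to well over 100%. I considered an NADPH standard curve at every dose, but a rescaled negative rate is still negative. I'll stop the reactions and measure the reduced steroid by GC-MS.

First I must confirm that this substrate yields a single product and find an interval over which it accumulates linearly. I'll keep enzyme well below the likely IC50.

Next I'll prepare triplicates at pH 7.4 with 12 µM NADPH and 0.1–100 µM indomethacin, plus solvent-matched controls and enzyme-free blanks containing drug. After three minutes at 37 °C, I'll add substrate just under Km. Each reaction gets 200 µL cold acetonitrile at the chosen time.

For workup, I'll add methyltestosterone as internal standard, spin down the protein, dilute the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether. The dried extract needs 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).

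On a nonpolar column, I'll verify that substrate and product separate. I'll calibrate area ratios against authentic product with 1/x weighting, require signal-to-noise of at least 10, and check that blanks contain no product. Then v = [product]/time, and I can fit 100 × v/v₀ = 100/[1 + ([I]/IC50)^h], with v₀ the uninhibited rate and h the slope factor.

These conditions are borrowed from human AKR1C3 and may need adjusting. Reading fluorescence before stopping the same wells will show me whether inhibited slopes clearly exceed their blanks and agree with the product measurements.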